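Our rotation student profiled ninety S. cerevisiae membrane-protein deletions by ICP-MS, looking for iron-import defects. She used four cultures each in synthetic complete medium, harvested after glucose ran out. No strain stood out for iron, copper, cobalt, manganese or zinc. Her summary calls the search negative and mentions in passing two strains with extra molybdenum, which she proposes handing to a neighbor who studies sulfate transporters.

Keep those two strains, because they are your best candidates. In sufficient medium, faulty iron import can show up solely as raised Mo. Suspect iron deficiency, including inadequate copper delivery, with mitochondrial dysfunction as the leading alternative. Test chelator sensitivity, iron-regulon induction and glycerol growth, and ask whether added iron or copper normalizes Mo. Only one synthetic-medium screen underlies this pattern, so run fet3 and ctr1 controls alongside. In future, accept high Mo, low Fe or low Cu as a hit, since uptake mutants elsewhere do show those decreases.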